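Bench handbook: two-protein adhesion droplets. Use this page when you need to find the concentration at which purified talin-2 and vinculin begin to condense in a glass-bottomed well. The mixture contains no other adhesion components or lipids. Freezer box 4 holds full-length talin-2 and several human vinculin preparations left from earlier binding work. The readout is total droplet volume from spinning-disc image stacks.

1. Select or make full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q. Both head–tail contacts must be broken for it to network closed talin. Tubes marked "active" may contain only N773A/E775A, which leaves one contact holding and yields essentially nothing.
2. Leave D1 in the freezer. It attaches to talin but apparently cannot bridge dimers.
3. Confirm that the talin-2 includes its dimerisation domain, since condensation depends heavily on it.
4. Combine the stocks, then dilute into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM each of MgCl2, EGTA and DTT, 0.2 mM ATP, 0.25% methylcellulose (4000 cP) and oxygen scavenger. Budget for carried-over salt, which affects condensation.
5. Span 1 to 6 µM, equimolar, extending the range if you miss the threshold. Image every well after one hour at room temperature, because droplets change with age.
6. Include wild type and the fivefold mutant plus A50I. Both should stay clear, showing that droplets require opening and talin binding.
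7. If every well is empty, verify the vinculin construct before increasing crowder. These requirements may differ in other buffers.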